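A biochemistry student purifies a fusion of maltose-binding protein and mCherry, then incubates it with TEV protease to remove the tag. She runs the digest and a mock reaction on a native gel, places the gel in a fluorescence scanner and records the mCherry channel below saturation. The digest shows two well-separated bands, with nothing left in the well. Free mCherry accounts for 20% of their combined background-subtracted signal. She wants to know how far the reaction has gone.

Question 1. When can a weak free mCherry band misrepresent cleavage?

Answer. It can do so on a Western blot, where signal depends on transfer, membrane retention and antibody binding. The released protein may give much less signal per molecule than its parent, making the estimate several times too low. Such a blot needs calibration, or confirmation from the other fragment and an assay without transfer.

Question 2. Does that concern apply to her measurement?

Answer. It does not, because she measured fluorescence directly in the gel. There was no membrane or antibody, and both bands contain one folded mCherry per molecule. Maltose-binding protein is not a FRET partner, so it is reasonable to treat the two species as equally bright.

Question 3. What should she calculate and conclude?

Answer. She should divide the product signal by the sum of product and uncleaved signals, giving 20/(20 + 80) = 0.20. About a fifth of the fusion has been cut, and no correction is needed. She can try more protease or a longer incubation.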